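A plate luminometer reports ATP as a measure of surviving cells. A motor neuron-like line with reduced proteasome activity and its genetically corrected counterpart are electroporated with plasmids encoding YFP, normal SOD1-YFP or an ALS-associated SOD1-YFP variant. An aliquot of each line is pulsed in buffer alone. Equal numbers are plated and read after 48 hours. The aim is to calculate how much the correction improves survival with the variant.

Let B be a line's background-subtracted signal after the pulse without DNA, the equivalent of a reagent-only well. Introducing and expressing YFP leaves a fraction g of that signal. Substituting a SOD1 fusion multiplies it by a further factor s. Then:

L(YFP) = B × g

L(fusion) = B × g × s

The customary ratio, L(fusion) / L(YFP), equals s. It has discarded g, yet g may be precisely what falls when a weak proteasome meets any abundant protein. Two lines can therefore share s while surviving very differently. Dividing by normal SOD1 discards g too.

To retain it, calculate within each line:

L(YFP) / B = g

L(fusion) / B = g × s, for both fusions.

Use YFP as the reference only if g is near one in both lines. Otherwise, report all three constructs relative to B. A mutation-specific claim also needs the fusions to differ.

Inspect B itself and check delivery efficiency, because whole-well ATP includes untransfected cells and also reflects growth and metabolism. Evidence that g varies comes from a narrow fibroblast setting, so estimate it here.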